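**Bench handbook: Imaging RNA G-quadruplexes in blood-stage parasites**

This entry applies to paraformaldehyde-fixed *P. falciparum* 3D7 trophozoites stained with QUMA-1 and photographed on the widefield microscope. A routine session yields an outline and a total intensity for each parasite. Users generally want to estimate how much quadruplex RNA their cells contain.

1. Digest parallel permeabilised slides with DNase (about 0.12 U/µl) or RNases A and T1 for one hour at 37°C, alongside buffer controls. Although RNA-selective in human cells, QUMA-1 appears to stain considerable nuclear DNA here, so totals exaggerate RNA.
2. Apply 1 µM QUMA-1 with DAPI, which locates nuclei and verifies DNA removal.
3. Measure the losses in stage-matched cells, because DNA increases with maturity and existing evidence is too sparse for a standard correction.
4. Score only RNase-sensitive, DNase-resistant staining as candidate quadruplex RNA, since the remainder cannot be assigned to RNA.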